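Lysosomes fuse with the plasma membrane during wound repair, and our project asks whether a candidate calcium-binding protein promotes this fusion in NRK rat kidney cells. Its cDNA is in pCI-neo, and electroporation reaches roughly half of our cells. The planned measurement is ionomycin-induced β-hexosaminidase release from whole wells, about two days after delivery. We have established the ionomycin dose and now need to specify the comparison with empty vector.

Every cell in a well contributes enzyme, so a direct comparison would show only about half the true effect. We will therefore enrich transfectants with one day of G418. In RBL-2H3 cells, this can turn a half-positive culture into one approaching 90%, far sooner than stable-line schedules suggest. The evidence is confined to that line and one laboratory, and the speed is unexplained, so NRK cells require a pilot.

1. Verify that all plasmids, including controls, have a mammalian neomycin-resistance cassette.
2. Electroporate an EGFP plasmid bearing that cassette, using our NRK settings. Allow 24 hours in drug-free complete medium, then give half the dishes 0.6 mg/ml G418 for 24 hours.
3. Measure the green fraction of live cells by flow cytometry in untreated (p) and treated (q) dishes. The predicted gain in effect is q/p. Relative yield is about p/q if positive cells are unharmed, but count survivors to check.
4. If enrichment is weak, titrate G418 over the same window. Adopt the treatment only if it enriches while leaving survivors healthy.
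5. For the main experiment, start with at least double the usual cells. Give the candidate and empty vector identical recovery and selection, so that drug exposure cannot explain a difference.
6. At 48 hours, rinse away dead cells and replate equal viable numbers. Once they attach, apply ionomycin or vehicle to each group.
7. Calculate release as S/(S + L), where S is supernatant activity and L is lysate activity. Compare constructs across independent electroporations.
8. Confirm by western blot that selection raises the candidate protein per microgram of lysate. Check that selected controls retain their ionomycin response and low baseline release.

Some survivors will still lack the construct, so the estimate will remain somewhat diluted. We will interpret an absent effect only if a known enhancer of this response works under the same conditions.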